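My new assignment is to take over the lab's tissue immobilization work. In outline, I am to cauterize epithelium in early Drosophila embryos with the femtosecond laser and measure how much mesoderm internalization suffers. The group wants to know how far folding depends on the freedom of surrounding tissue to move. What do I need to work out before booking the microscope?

The usual approach is to focus somewhere near the apical side, fire, and regard the tissue as stuck for good. The flaw is that a burn just 2–5 μm below the surface gives an anchor that resists and later lets go. More normal movement resumes, and I could mistake that for mesoderm folding slowly against intact restraint.

A burn right between the epithelium and the vitelline membrane can hold until invagination is over. I am relying on what operators find in practice, since this isn't from a controlled test, but it is enough to decide where I aim. Perhaps the laser welds cells to that stationary membrane and a deep focus welds them poorly.

I'll need membrane-labelled embryos that have not begun to furrow. I'll fill the back aperture and measure 200 mW average power there, with exposures of 40 ms per spot. Those values belong to a 1,030 nm, 50 MHz laser and a 25×/1.1 NA water objective transmitting 63%, so on other optics they are where I start.

Then comes the part worth my attention. I'll bring the focus as close to the vitelline membrane as I can and build a ventrolateral row from anterior to posterior on each side. The egg is curved, so getting the first spot right isn't enough, and I must keep refocusing. I'll allow 12–20 s for 150 μm. The sites should glow brightly, though only the movie will tell me whether they hold.

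I'll acquire an image every 15–20 s throughout invagination and make kymographs for every row. I'm looking for a burn that starts travelling, or ectoderm ripping away from one that stays put. I'll measure restrained internalization up to the first such frame and analyse everything afterwards as released tissue.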